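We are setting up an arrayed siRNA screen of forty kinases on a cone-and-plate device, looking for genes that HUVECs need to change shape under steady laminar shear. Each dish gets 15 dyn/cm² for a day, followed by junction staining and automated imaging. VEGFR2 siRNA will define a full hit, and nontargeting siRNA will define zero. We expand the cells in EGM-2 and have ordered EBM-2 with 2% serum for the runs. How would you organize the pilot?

Settle the medium first, because your two reference treatments may be indistinguishable. HUVECs depleted of VEGFR2 still orient and lengthen in EBM-2 with 2% serum, so your score could have a denominator near zero. The defect appears in M199, whether or not it contains growth supplements. A phospho-VEGFR2 blot would give no warning, since shear activates the receptor in EBM-2 too.

1. Add Tie-2 siRNA as your reference hit, because it suppresses both responses in either base.
2. Pilot all three siRNAs in M199 and EBM-2, holding serum at 2% and matching donor and shear. Change medium four hours before starting the cone.
3. Outline over 500 cells across five or more fields per dish. Record each dish's major-to-minor axis ratio, parallel fraction and perpendicular fraction.
4. Test whether the knockdown effect differs between media, and size the screen from those estimates. Support for this effect is limited, so this also checks it on your device.

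If VEGFR2 separates from the negative control in M199, screen there. Test any kinase in both bases before labeling it dispensable.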